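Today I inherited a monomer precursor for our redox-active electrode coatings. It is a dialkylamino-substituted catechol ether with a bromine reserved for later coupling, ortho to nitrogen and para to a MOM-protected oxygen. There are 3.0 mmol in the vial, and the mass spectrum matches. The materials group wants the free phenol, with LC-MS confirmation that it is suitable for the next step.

That bromine is their coupling handle, and its position worries me. On such a donor-rich ring, routine HCl deprotection can leave hydrogen or chlorine in its place, apparently through reversible bromination. With HBr, any liberated halogen is bromine and can go back on. I will therefore match the acid to the halogen, testing a little first because the approach is barely explored beyond one compound.

The whole batch needs 30 mL of dry methanol at −60 °C and 0.90 mL of acetyl bromide, added dropwise. I will hold it cold for 30 minutes, leave it about 12 hours at room temperature, verify completion, and evaporate straight to the hydrobromide. No chloride salts or electron-rich scavengers go in.

The chloro impurity would mimic my aromatic NMR pattern, so I will search the LC-MS for a 3:1 pair 44 below the ⁷⁹Br product ion, and for debrominated material 78 below. Halide analysis will give the salt's formula weight and tell the group how much extra base their coupling needs.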